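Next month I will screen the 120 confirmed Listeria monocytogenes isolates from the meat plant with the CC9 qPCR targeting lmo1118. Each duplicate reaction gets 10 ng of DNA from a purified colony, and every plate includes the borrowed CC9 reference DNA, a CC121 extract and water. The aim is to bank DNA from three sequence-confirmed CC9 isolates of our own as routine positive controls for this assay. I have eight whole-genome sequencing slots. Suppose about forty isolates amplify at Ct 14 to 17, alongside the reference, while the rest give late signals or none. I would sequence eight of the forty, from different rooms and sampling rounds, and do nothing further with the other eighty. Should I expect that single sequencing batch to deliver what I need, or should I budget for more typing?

Ten nanograms of Listeria DNA is about three million genomes, so a Ct of 14 to 17 is what I would expect from a target present in essentially every cell. Trace contamination or weak off-target priming would come up much later. With the reference in the same range, and the CC121 extract and water there to expose a plate-wide problem, I believe the forty carry lmo1118.

Does carrying it make them CC9? The gene marks serogroup IIc, which is largely CC9, and that clone is common in meat plants. An occasional carrier could belong elsewhere, and one CC121 control cannot exclude that, but sequencing will identify any such isolate before I bank it. I need only three successes in eight. Even if just 70% of the strong positives were CC9, which seems pessimistic, I would get them about 99 times in 100. Failure would practically require an unusual non-CC9 carrier to dominate the plant, and nothing points to that.

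The eighty could include CC9 isolates that lack the target or have a primer mismatch. That would matter if I were estimating prevalence or the assay's sensitivity. But an isolate that amplifies poorly would be useless as a positive control, so finding one would bring me no closer to my aim. Nor do I need to explain every late signal, given how distinct the strong group is.

My eight might also be one resident strain that has spread between rooms and persisted across rounds. Three nearly identical isolates would make a poor validation panel, but they will show perfectly well that a routine run has worked. Mixed cultures are unlikely after colony purification and should be evident in the reads, while five spare slots leave room for a failed library or two.

I expect the single batch to deliver, most likely with seven or eight confirmed CC9 isolates. I will sequence the eight as planned, bank three, and leave the other eighty alone without budgeting for more typing.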